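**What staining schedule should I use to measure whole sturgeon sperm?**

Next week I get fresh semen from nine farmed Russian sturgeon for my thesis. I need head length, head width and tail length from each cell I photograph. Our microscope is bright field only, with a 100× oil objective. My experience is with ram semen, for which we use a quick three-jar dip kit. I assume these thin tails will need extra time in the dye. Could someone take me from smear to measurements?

**Best answer**

The usual move is to use Diff-Quik and extend the staining, but it swells Russian sturgeon sperm heads even though they have been fixed. The normal schedule enlarges heads without revealing tails. A minute per solution gives marked swelling and faint tails, and five seconds spares the heads but barely shows the tails. Eosin alone behaves much the same way. Identical handling will not remove the bias, and there is no established correction for it.

Order Spermac, which shows the whole cell with dimensions near electron microscopy values, and proceed as follows:

1. Make a smear and immerse it in the supplied fixative for 5 minutes.
2. Let it air-dry at 37 °C for 15 minutes.
3. Stain for 1 minute in solution A, then wash in tap water.
4. Repeat that minute and wash with B, and then with C.
5. Air-dry the slide and take photographs at 1000×.
6. Measure about 30 cells from each fish. Treat the acrosome as part of the head and the midpiece as part of the tail.
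7. Record cells with an acrosomal filament separately, since their acrosomes have reacted.

Try a few slides before committing the batch. As a rough guide, heads should be about 8 µm long and around 1.5 µm wide or slightly less, with tails of 50 to 55 µm. Suspect swelling if heads are rounded or much wider, and unstained tips if tails fall well short. Whenever changing the time merely swaps one fault for the other, change the stain.

Since your semen is fresh, you could also mix a drop of Trypan Blue with 10 µL, smear it, wait 2 minutes and rinse. It outlines heads well, but you would have to confirm tail visibility, and its measurements have not been checked against reference values.

This advice rests on limited, largely visual evidence, so looking at unstained cells alongside yours is worthwhile.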